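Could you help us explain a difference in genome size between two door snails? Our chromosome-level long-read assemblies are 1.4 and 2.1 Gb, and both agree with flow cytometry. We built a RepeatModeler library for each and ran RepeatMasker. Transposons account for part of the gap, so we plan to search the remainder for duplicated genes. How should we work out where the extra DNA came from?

Long reads preserve satellite arrays that RepeatModeler and RepeatMasker can largely miss, so your remainder could contain hundreds of megabases of repeats. Measure these before pursuing duplications. For each species, replace interspersed repeats with Ns in a copy and search it with standalone Tandem Repeats Finder. Merge the hits with the RepeatMasker intervals, then compare interspersed, tandem and unmasked megabases between species. Softmask each original with the combined intervals before predicting genes. Before crediting any transposon class, try a second pipeline, because matching totals can conceal quite different class shares.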